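Dear student,

Small RNA sequencing is meant to tell a surveyor which viruses a field's plants carry. It reads fragments made by the plants' own defences, and heavily infected batches can look clean, possibly because those defences are subdued. Any method that relies on a further response can miss the real thing when that response fails. Now consider your plan.

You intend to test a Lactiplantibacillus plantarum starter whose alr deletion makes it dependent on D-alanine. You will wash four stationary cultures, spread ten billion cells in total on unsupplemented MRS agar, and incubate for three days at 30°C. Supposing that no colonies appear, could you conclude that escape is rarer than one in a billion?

Your escapee is the infected plant, and colony growth is the further response. A cell making a little D-alanine might be independent, yet too weakly walled to survive your agar. Your bound would then be too reassuring.

For your species this is only a suspicion. In E. coli, however, ordinary LB undercounts D-alanine escape about tenfold relative to osmoprotective medium, probably through bursting. Plate the same cultures on MRS with and without 100 g/L sucrose and 5 mM magnesium sulfate, checking that supplemented cells grow well on both. Wait for slow colonies, and restreak them on their own medium. If both stay blank, report three divided by the viable cells plated on each as its 95% upper bound. Otherwise, quote the higher frequency.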